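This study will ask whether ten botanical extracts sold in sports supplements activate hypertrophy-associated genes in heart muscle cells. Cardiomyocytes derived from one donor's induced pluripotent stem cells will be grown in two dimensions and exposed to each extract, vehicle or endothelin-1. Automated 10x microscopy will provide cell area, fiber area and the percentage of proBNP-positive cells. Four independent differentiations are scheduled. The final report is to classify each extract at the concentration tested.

**Primary outcome.** Classification will rest on NPPA and NPPB expression measured by qPCR. Both are required, since induction may be confined to one. Microscopy at this magnification can miss increases of approximately two- to fivefold despite a successful endothelin-1 control. The evidence concerns protein kinase C modulators in one human line on gelatin, so we treat it as a risk to check with these extracts and this donor.

**Samples.** Each differentiation will be seeded in 12-well plates at about 500,000 cells per well. RNA will be collected after 24 hours with extract, vehicle, 100 nM endothelin-1 or the moderate control, 10 nM bryostatin-1. Sister wells will be imaged.

**Calculation.** For each gene, ΔCt will be its Ct minus the average for ACTB and 18S. Each differentiation will contribute one value, d = ΔCt(vehicle) − ΔCt(treatment). With mean m and standard deviation s over four differentiations, the fold change is 2^m and its 95% limits are 2^(m ± 3.18 × s/2).

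**Controls.** If qPCR does not detect both positive controls, analysis will pause while cells and reagents are examined. If it detects bryostatin-1 and microscopy does not, images will play no part in triage. This comparison can reveal a miss but cannot identify its cause. An image feature that dependably detects both controls may set the order of qPCR runs, but will exempt no extract.

**Reporting.** Reproducible image changes will be flagged for follow-up, and no claim about cell enlargement will be drawn from transcripts. An extract will be classed as inactive only if both upper limits lie below 1.5-fold, a working threshold that awaits validation. Of the remainder, those with either lower limit above 1 will be reported as inducing expression. All others will be reported as unresolved and tested in further differentiations.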